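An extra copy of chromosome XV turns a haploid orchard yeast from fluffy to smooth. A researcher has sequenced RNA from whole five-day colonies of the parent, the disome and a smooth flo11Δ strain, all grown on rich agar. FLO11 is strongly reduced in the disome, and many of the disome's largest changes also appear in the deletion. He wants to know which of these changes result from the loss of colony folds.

A yeast colony can lose its folds with very little change in expression, whereas deleting FLO11 disturbs many genes, including regulators that act upstream of it.

**1. Does the overlap show that smoothness causes the shared changes?**

It does not. The two strains share both a smooth surface and a shortage of Flo11, and either could explain the overlap. Deleting FLO11 represses TEC1, MGA1 and FLO10, which suggests feedback that the disome might also trigger. So far he can say only that deleting FLO11 reproduces those changes.

**2. What experiment would separate the explanations?**

He needs a smooth strain that still expresses FLO11. He should delete the cell wall gene CIS3 in the euploid parent, trying other structural genes if the colonies stay fluffy. He should then sequence two independent isolates of each deletion together with the parent and disome, and verify that the new control keeps most of its FLO11 transcript.

He should normalize without chromosome XV, calculate log2 fold changes against the parent, and subtract one from the disome's chromosome XV values. Finally, he should plot each deletion against the disome and compare magnitudes among the strongest responders. Genome-wide correlations can look alike even when one mutant responds far more weakly.

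**3. How should he interpret the outcome?**

Among equally smooth mutants, the one that changes least best estimates the effect of shape, although it may have side effects too. Changes of similar size in all smooth strains are candidate morphology effects. Those shared with flo11Δ but missing from the quiet control fit a response to reduced Flo11 and may include causes of smoothness. Those confined to the disome suggest other effects of chromosome XV.

The deletions may not match the disome's colony edges, and bulk RNA can conceal local responses. Signaling by Flo11 is also only inferred, so restoring its expression in the disome would be a useful test.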